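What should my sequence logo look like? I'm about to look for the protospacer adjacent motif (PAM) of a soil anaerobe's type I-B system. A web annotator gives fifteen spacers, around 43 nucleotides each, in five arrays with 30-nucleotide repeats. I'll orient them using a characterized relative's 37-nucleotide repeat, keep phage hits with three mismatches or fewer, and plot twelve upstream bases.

Best answer: Your annotator had only about four copies per array to define the repeat, and its version is seven bases shorter than the relative's. When two kinds of segment alternate, anything taken from one gets added to the other.

Finders can truncate repeats in short arrays, probably because the end copies have diverged. If yours did, each spacer carries seven foreign bases, worth about five mismatches. Expect few hits and a noisy logo. If those bases are at the 5′ end, even genuine hits will have their PAM outside your window.

Lengths alone don't prove it, so put the fifteen spacers in an alignment viewer before searching. Justify them left, then right. Misassigned repeat should show as a nearly constant terminal block, followed by an abrupt change to mixed bases. Let that change set how much you remove. Attach the block to the adjoining repeat, check that the internal repeats match each other and the relative, and make your logo from hits to the shortened spacers.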